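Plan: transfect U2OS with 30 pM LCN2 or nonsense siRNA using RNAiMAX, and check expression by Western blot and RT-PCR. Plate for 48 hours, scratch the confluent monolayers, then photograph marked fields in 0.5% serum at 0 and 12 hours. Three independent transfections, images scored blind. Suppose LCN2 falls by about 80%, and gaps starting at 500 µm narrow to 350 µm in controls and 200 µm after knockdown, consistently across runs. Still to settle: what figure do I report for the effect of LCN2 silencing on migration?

The useful quantity is the distance closed. Control gaps narrow by 150 µm, or 30% of their starting width, while knockdown gaps narrow by 300 µm, or 60%. Comparing the remaining widths of 350 and 200 µm would misstate the change in movement.

A difference in cell number could contribute to closure, so its possible size matters. U2OS cells take roughly a day or more to double in full serum, and confluence and 0.5% serum slow them further. Even unrestricted division would add only roughly 30–40% in 12 hours, and only the difference between the groups counts here. That difference is likely to be much smaller, and is a poor explanation for an extra 75 µm of advance at each edge. Death caused by knockdown would tend to slow closure, the opposite of the result. Both monolayers are also confluent at scratching, which limits the influence of earlier growth differences.

The siRNA dose of 30 pM is low, but potent duplexes can work in this range with RNAiMAX, and the measured 80% reduction shows that this one did. The low dose also makes off-target effects less likely. A second sequence or a rescue would strengthen attribution to LCN2, without altering the calculation.

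The figure to report is a twofold increase in scratch closure, equivalent to a 100% increase over the nonsense control, with about 80% LCN2 knockdown. Closure was 60% versus 30% at 12 hours, corresponding to gap closure rates of 25 versus 12.5 µm per hour, or 12.5 versus 6.25 µm per hour for each edge. With the variation across the three transfections attached, this can reasonably be described as a doubling of collective migration under these conditions.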